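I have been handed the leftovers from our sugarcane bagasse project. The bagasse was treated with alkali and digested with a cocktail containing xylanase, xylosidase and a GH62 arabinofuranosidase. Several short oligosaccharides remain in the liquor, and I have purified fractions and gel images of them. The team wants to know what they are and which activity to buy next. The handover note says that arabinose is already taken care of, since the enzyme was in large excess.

I cannot rule out arabinose on those grounds. GH62 may suit the linkage and still fail because the next xylose carries arabinose or glucuronic acid. Extra enzyme and time need not help, and these leftovers are exactly where such clusters would accumulate. GH51 can remove those arabinoses, so that comparison is my priority.

I will start on paper, noting for each candidate side chain its linkage, whether it is capped, and what sits on either adjacent xylose. Isolated, uncapped arabinose should come off with GH62. For crowded arabinose, I expect a stationary band and hardly any released sugar.

The evidence for this is narrow and qualitative, and other labs do not all see the same thing. I will therefore try our two enzymes on known isolated and adjacent substitutions first.

Then each fraction gets a fresh GH62 digest, a separate GH51 digest and a blank. An isolated-arabinose substrate goes alongside to prove that both enzymes are working. I will judge shifts against the blank, as branching makes the ladder a poor guide to sugar number.

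If both enzymes cut, I probably have isolated arabinose, and our GH62 underperformed in the process. If only GH51 cuts, I probably have crowded arabinose. If neither cuts, the arabinose could be absent or capped. I would then try a GH3 xylosidase known to remove xylose caps, without trusting a negative too far, since crowding might stop it as well.

Anything fully debranched should run with its expected linear standard, although an acidic fragment will need its glucuronic acid removed first. Resistance proves neither position nor linkage, so I will book tandem mass spectrometry or NMR.

If GH51 alone clears the arabinose, I will recommend trying it in the cocktail. I cannot promise rates, or the same behaviour on intact xylan, doubly substituted xyloses, or material retaining acetyl or feruloyl groups.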